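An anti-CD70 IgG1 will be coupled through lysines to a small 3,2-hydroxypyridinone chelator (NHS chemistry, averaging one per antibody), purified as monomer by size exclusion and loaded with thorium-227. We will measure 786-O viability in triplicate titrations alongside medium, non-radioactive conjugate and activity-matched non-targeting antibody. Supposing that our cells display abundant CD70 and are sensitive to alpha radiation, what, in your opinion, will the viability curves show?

Consider first what your antibody goes through. It picks up about one small chelator among roughly eighty or more lysines. A hit in a binding site could weaken recognition of CD70, but to erase targeting, coupling would have to strongly favour a critical lysine, and even then most molecules would retain a working arm. That is unlikely to matter here. The hydroxypyridinone then takes up thorium under mild conditions and holds it tightly, so the antibody should reach the cells folded and loaded. With a half-life of 18.7 days, little thorium decays during handling.

A 786-O cell becomes coated over minutes to hours and internalises some of the conjugate. From then on, decays occur within micrometres of its nucleus. A cell given the non-targeting antibody is irradiated too, by thorium and by released radium-223 and its daughters, but alpha particles travel less than about 0.1 mm, so most decays in medium a few millimetres deep never reach it. This background should rival the targeted dose only at high activities, when CD70 is saturated.

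The struck cell does not die at once. It signals double-strand breaks within minutes, arrests over hours, and dies or stops dividing over days, remaining metabolically active meanwhile. A reading at one day would therefore understate the effect, whereas roughly five to seven days should reveal it, provided the medium controls still have room to grow.

I expect the CD70-targeted thorium conjugate to give a clear, dose-dependent fall in viability at substantially lower activity than the non-targeting control. That control should stay near the medium baseline at low activities and decline at the top of the range, especially with continuous exposure. The non-radioactive conjugate should be essentially flat, since there are no effector cells to recruit. The separation between the two radioactive curves is your measure of targeting.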